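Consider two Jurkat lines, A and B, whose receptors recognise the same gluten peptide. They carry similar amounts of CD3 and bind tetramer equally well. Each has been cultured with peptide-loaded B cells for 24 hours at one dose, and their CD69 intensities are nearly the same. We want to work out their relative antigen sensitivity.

Declaring them equal would confuse a shared ceiling with a shared rate. As a simple illustration, write CD69 above background as M(1 − exp(−kt)), where M is the plateau, t is time and k reflects signalling at that dose. At long times, both lines approach M, whatever their k. Early on, the signal approximates Mkt, preserving the difference.

Therefore, measure at about 4 hours. Titrate the peptide and divide the weaker receptor's dose by the stronger's at matched CD69. This timing is only lightly tested, so confirm by time course that the stronger response is still growing.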